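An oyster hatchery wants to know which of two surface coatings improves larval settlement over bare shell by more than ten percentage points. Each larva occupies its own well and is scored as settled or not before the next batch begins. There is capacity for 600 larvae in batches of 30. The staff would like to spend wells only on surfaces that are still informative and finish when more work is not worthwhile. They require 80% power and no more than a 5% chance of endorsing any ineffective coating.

Independent larvae with a common settlement probability give a binomial count. With a uniform prior, a surface with s successes and f failures therefore has a Beta(1 + s, 1 + f) posterior.

Four decisions are possible: neither coating clears the margin, only the first does, only the second does, or both do. Draw from the posteriors to find each decision's probability, and call the largest P. If a wrong decision costs Q, stopping now has expected loss Q(1 − P).

Averaging future binomial counts over the posteriors gives beta-binomial predictions. For each permitted set of continuing surfaces, average the updated P over these predictions to obtain M. Another batch, costing C, has expected loss C + Q(1 − M). Hence choose the set with the largest gain M − P, and stop when that gain is at most C/Q.

Nothing in this derivation limits false positives. A coating that looks excellent by chance offers little gain, so it can lose its wells and still be endorsed. Abandoning bare shell after a poor start would likewise favour both coatings. This is the probable, though untested, reason that dropping can push familywise error above target with the total and final rule fixed. Since early estimates are noisiest, the remedy is more data before the first choice.

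The calibration order follows:

1. Simulate all 600 larvae in one stage. Revise the size or margin unless power suffices with type I error to spare.
2. Allow dropping, still using 600. With equal settlement rates, lengthen the first stage by 30 until familywise error meets 5%.
3. Check power with effective coatings, recording all stagewise gains and best decisions in both scenarios.
4. Replay these over a grid of C/Q, taking the largest value satisfying both targets.
5. Validate with 5,000 new simulations per scenario.

Finally, simulate retaining every surface, since dropping does not always save larvae.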